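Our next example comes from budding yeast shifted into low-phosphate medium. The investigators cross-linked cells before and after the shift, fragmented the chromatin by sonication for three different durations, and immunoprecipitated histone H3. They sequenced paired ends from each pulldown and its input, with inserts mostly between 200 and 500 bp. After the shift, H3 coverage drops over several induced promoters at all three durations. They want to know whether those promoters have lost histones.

Now, a series of treatments, a histone pulldown and a promoter trough may put you on guard. When should they? They should when the series is an MNase titration. That enzyme cuts inside fragile nucleosomes even at the lightest dose, so an occupied promoter can look depleted in nucleosome-sized or all-size coverage. There you would take the lightest digest's fragments under 140 bp, normalize them to their own total, and check that the signal fades at higher doses.

But look at how this chromatin was broken. It was sonicated into pieces longer than a nucleosome. No nuclease has trimmed unstable particles into a rare class of short fragments, so there is no such class to rescue.

We therefore proceed in the ordinary way. Use all properly paired fragments, normalize each library for depth, and divide H3 by its matched input over each promoter. Compare that ratio before and after the shift at the same sonication duration. If the decrease holds in biological replicates, report a relative loss of H3, at a resolution of a few hundred base pairs.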